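Five to seven bases are enough to make a splicing motif, I read today, so even a ten-base "neutral" insert can harbour one. Such a control suppresses a splice site itself, and real suppressors look idle beside it. What I take from this is that choosing something as a blank doesn't stop it from producing the effect being sought.

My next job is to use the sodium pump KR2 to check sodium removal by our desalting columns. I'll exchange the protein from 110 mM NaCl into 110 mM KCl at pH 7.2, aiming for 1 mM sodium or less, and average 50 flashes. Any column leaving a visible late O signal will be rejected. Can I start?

KCl is my neutral insert, and I have assumed that it gives no signal. Yet KR2 can move potassium weakly, probably producing a little O even when 1 mM sodium would barely register. Sodium removal would look less complete than it was, and I might discard good columns.

Other groups don't all find this, so I'll check first. I need two standards with 1 mM sodium, one containing 110 mM potassium and the other 110 mM non-transported N-methyl-D-glucamine, matched in pH and ionic strength. If potassium gives extra signal, I'll run the column tests in the potassium-free buffer. I'll also verify each eluate's pH, since alkalinity can raise O without a matching change in transport. For the same reason, I won't record a vanished signal as evidence that KR2 is now pumping protons.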